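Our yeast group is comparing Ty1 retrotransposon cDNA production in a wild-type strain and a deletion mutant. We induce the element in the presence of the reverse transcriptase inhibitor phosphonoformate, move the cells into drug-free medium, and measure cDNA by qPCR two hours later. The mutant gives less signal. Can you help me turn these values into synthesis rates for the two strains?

Each value reflects starting cDNA, time spent recovering, and accumulation afterward. Your mutant could simply recover later. Removing an inhibitor need not restart synthesis promptly, although that warning rests on limited nevirapine evidence and needs checking in yeast.

For each strain, give untreated, temporarily treated and continuously treated cultures matching transfers. Measure cDNA at transfer, hourly and much later, against one untreated reference. Allow for an initially flat curve. Use transfer as time zero only if accumulation quickly exceeds the blocked control and approaches that strain's initial untreated slope. Otherwise, compare the strains' untreated rates.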